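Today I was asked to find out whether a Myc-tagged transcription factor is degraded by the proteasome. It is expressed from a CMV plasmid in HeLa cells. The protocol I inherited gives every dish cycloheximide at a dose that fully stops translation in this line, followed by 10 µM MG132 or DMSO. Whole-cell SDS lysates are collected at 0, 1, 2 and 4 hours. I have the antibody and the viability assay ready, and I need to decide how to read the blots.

My first thought is whether MG132 could change how much protein gets made. That matters when cells keep synthesizing a transgene product through a long, high-dose treatment. The mRNA can fall despite a constitutive promoter, and the protein can end up severalfold lower in cells and medium even though degradation is blocked.

Here, though, cycloheximide stops translation in both arms before the inhibitor goes in. Whatever happens to the transcript afterward, it cannot supply new protein. I am following a pool that already exists, so I have no need for a transcript measurement to interpret its decay.

I will run the protocol as written. I will quantify bands within the linear range, correct for loading, and divide each by its time-zero value. If the decay is roughly exponential, I will plot the natural logarithm of the remaining fraction against time, take k as the negative slope, and calculate the half-life as ln(2)/k. Slower loss with MG132 in viable cells will support proteasomal degradation, which I can confirm with epoxomicin.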